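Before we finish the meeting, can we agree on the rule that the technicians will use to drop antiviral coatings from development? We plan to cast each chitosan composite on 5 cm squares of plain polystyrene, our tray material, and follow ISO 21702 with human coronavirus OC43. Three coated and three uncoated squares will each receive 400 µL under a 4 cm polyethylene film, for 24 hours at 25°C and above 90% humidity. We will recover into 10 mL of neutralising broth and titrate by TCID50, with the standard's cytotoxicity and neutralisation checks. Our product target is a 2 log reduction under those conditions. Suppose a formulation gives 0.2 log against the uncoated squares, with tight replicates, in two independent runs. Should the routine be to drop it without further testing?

A rule for dropping candidates is unsafe mainly if the test can make a useful coating look inactive. ISO 21702 is intended for plastics and other non-porous surfaces, whereas chitosan can swell and absorb inoculum. However, virus trapped in the coating would lower recovery and exaggerate the reduction. That could cast doubt on a pass, but it would not explain a failure. Continued inactivation in the recovery broth would also flatter the coating, and both this and cytotoxicity are covered by the planned checks.

Chitosan loses much of its positive charge near neutral pH, and proteins in the inoculum may mask its surface. A coating might also work better as a droplet dries than under a humid film. These would matter if the test were standing in for different conditions of use, but the product target is defined under these very conditions. Similarly, poor adhesion to plain polystyrene would be a real product defect, since that is the tray material.

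The substitution of OC43 for the standard's usual viruses deserves a thought. If it decayed almost to the detection limit on uncoated squares over 24 hours, there would be no room to show a 2 log effect. Yet the standard already requires adequate recovery from the untreated controls, so such a run would be invalid and would not count as a result.

That leaves imprecision. TCID50 titres commonly vary by a few tenths of a log, so 0.2 log may be no effect at all, but it falls 1.8 log short of the target. It represents about a 37% reduction where 99% is required, and tight replicates in two independent runs make assay noise or one bad casting an implausible explanation.

The rule can be adopted with high confidence. A formulation giving 0.2 log in two valid, independent runs should be dropped without further testing.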